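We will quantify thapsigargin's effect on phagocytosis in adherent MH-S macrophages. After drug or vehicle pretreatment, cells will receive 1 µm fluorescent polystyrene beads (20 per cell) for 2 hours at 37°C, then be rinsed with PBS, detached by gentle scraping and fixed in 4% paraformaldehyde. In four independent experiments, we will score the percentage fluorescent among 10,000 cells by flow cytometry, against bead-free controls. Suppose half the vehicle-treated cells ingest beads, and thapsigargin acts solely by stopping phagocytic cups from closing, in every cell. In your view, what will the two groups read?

A flow cytometer registers a bead whether it is inside a cell or attached to it, so the result depends on what happens to beads in unclosed cups. Thapsigargin, as specified, leaves binding and cup formation intact. Treated cells therefore spend two hours collecting beads and partly wrapping them.

For the assay to show the block, nearly all those beads would have to come off, because one bright bead makes a cell positive. That is unlikely. Polystyrene binds strongly to macrophage scavenger receptors, a PBS rinse and gentle scraping remove mainly loose beads, and fixation secures the rest. Bead-free controls establish only autofluorescence.

Vehicle cells should therefore read about 50% or somewhat higher, counting those with surface beads alone. Thapsigargin-treated cells should read similarly, perhaps modestly lower, even though their true ingestion is zero. The experiment would misleadingly suggest little or no inhibition.

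External beads need a separate label, for example by using biotinylated beads and staining with a second-color streptavidin on ice before fixation, then scoring protected beads by imaging. Trypan blue is unreliable for dye embedded in polystyrene. With a cytochalasin D binding control, this approach should reveal about 50% ingestion versus nearly none.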